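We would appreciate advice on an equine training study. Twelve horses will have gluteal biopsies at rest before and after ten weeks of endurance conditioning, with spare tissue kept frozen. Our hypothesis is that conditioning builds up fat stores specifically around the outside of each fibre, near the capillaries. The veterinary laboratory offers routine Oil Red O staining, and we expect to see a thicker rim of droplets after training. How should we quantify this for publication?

A stronger Oil Red O rim would not be enough to establish selective storage. In human vastus lateralis, at least in lean, sedentary young men, this dye weights the edge more heavily than BODIPY 493/503 and reveals only about half as many droplets. It can also miss central changes after exercise that BODIPY detects. If your horses' tissue behaves similarly, a gain throughout the fibre could look peripheral. That is a reason to check in horses, with BODIPY as the main measurement given its better detection and repeatability in human sections.

Ask the laboratory to place each horse's untrained and trained samples together on one slide as 5 µm cryosections, with serial spares. Fixation is 1 hour in 3.7% formaldehyde, followed by 5 minutes in 0.5% Triton X-100. They should label laminin and fibre type with antibodies that work in horse, then incubate with BODIPY in darkness for 20 minutes. Have one serial set stained with their routine Oil Red O.

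Arrange imaging within a day of staining. For BODIPY, use 488 nm excitation and a 570–650 nm collection window, which lies above the green peak and captures mostly triglyceride signal.

Start with no fewer than 13 fibres per type from each biopsy. Draw a band 5 µm inward from the laminin outline and treat the rest as centre. Keeping thresholds uniform within each dye, express content as 100 × stained area / region area, and report droplet density and size. For a specifically subsarcolemmal claim, check whether narrowing the band to 2 µm alters the finding.

Test the region-by-time interaction with horse as the repeated unit, since separate tests of rim and centre cannot show that they responded differently. Weigh the change against the coefficient of variation (100 × SD / mean) of matched fibres across serial sections.

Report how the dyes compare, and publish selective peripheral storage only if the BODIPY data show it.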